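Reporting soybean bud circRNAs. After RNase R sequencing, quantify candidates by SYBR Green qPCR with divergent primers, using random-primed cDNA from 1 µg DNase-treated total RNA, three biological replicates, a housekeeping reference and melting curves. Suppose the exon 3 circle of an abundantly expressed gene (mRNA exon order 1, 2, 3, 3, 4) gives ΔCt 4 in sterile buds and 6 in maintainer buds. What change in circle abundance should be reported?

Your two-cycle difference corresponds to about fourfold more template in sterile buds, assuming efficient amplification, so the question is what that template is. Divergent primers are normally specific for a circle because only back-splicing joins the end of an exon to its own beginning. Your mRNA, however, runs 1, 2, 3, 3, 4, and therefore already contains that junction. The forward primer in the first copy faces the reverse primer in the second, giving the same product as the circle.

None of your checks would reveal this. DNase leaves mRNA intact, random primers copy both forms, and the melting curve and even the amplicon sequence would be identical. RNase R was used for the sequencing, whereas your qPCR uses total RNA. The linear form would have to be a small minority of the junction-bearing molecules to be harmless, but this gene is abundantly expressed and circles are usually much rarer than their host mRNA. It probably dominates the signal, and linear RNA surviving digestion could even explain the original circle call.

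You should report no change in circle abundance from these data, because it remains undetermined. What you can report is about fourfold more RNA containing the exon 3 to exon 3 junction in sterile buds, most likely reflecting the linear mRNA. To measure any circle, compare RNase R and mock-treated aliquots from both lines, normalising to a resistant spike-in and confirming linear depletion with an exon 3 to exon 4 assay. A northern blot with an exon 3 probe would independently distinguish a small resistant circle from the full-length message.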